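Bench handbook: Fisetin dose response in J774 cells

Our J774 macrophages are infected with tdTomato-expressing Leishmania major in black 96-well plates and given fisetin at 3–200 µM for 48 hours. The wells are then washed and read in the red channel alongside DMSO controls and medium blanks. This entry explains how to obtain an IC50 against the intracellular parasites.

1. Infect and treat parallel chamber slides, because the IC50 should come from counts. Flavonol aglycones such as fisetin can add red-channel background at tens of micromolar. It resembles parasite survival and may outlast washing and blank subtraction.
2. Fix, stain with Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion. Stray fluorescence cannot inflate this measurement.
3. Multiply percentage infected by mean amastigotes per infected cell, so the index captures both spread and load. Fit 100 × (1 − treated index/DMSO index) against dose by nonlinear regression.
4. Read washed, treated, uninfected cells at every dose, since medium blanks miss retained compound. Evidence on thresholds is thin, so establish ours.
5. Discard fluorescence wherever that background exceeds DMSO variation or infected wells brighten with dose, because it will understate inhibition.
6. Compare both readouts using miltefosine. Agreement validates the reporter, although it cannot clear fisetin.
7. Measure the 48-hour macrophage CC50, because a CC50/IC50 near or below 1 means host damage could explain the effect.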